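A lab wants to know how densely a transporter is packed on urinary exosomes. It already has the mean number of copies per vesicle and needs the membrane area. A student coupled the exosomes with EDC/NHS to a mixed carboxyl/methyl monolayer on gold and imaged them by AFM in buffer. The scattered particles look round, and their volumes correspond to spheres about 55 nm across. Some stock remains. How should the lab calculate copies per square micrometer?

AFM sizes describe only what a surface captures and leaves intact. This monolayer can roughly halve apparent diameters, possibly through rupture or selective capture.

**1. Can the lab use 55 nm?**

Not yet. Area is πd², so halving the diameter d inflates density fourfold. Converting volumes to spheres corrects flattening but cannot recover lost membrane or missing vesicles.

**2. What should it do instead?**

Use poly-L-lysine/glutaraldehyde, which tends to hold more vesicles and keep them taller. Treat fresh mica with 0.01% poly-L-lysine, 0.2% glutaraldehyde, then vesicles in amine-free buffer, for 30 minutes each, rinsing with PBS after each. Image under PBS within a day. For about 100 particles, calculate d = (D²H)^(1/3) from height H and tip-corrected diameter D.

**3. When is the density trustworthy?**

Evidence for this surface preference is limited, so check the sizes against electron microscopy of the same stock. Roundness proves little, since fragments look round too. Use the surface that agrees better, and divide mean copy number by the mean of πd².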